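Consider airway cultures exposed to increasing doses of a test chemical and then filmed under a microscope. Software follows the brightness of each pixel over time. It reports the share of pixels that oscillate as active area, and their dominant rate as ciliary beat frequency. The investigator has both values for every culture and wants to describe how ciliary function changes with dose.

Any suitable oscillation generates both values, whether or not living epithelium causes it. Lethal doses can leave such motion, perhaps from debris or detached cells. Hence both values can rebound together, and area cannot certify frequency.

Validity must therefore come from outside the video. Measure resazurin viability in the filmed cultures as 100 × (sample − blank)/(vehicle − blank). When low viability is corroborated by enzyme leakage, barrier collapse or cell loss, report cytotoxicity and exclude the culture from both fits. Treat 50% as an unvalidated starting cutoff, to be checked against histology.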